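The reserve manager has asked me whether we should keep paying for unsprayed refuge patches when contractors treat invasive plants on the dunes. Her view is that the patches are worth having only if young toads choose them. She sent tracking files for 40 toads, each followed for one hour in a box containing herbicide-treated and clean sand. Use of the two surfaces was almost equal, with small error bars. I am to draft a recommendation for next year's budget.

The usual move would be to read those small error bars as ruling out a useful preference, but they cover only the first hour. Toads that initially sit still or wander may later rest mostly on clean sand. Forty animals cannot make up for the missing hours, so these files give me no grounds for cutting the patches.

I will recommend keeping them while we repeat the test for about 24 hours, under infrared after dusk. If labour is tight, we can score hourly and still keep the whole day.

Leaving out the border zone, I will work out each toad's 100 × treated time / (treated time + clean time), then compare with 50% by a Wilcoxon signed-rank test. As no minimum duration is established, I want visits to both surfaces and a stable cumulative curve before we stop.

Clear avoidance would support trying the patches under field monitoring. It would not by itself show that they protect toads on the dunes, and my recommendation will say that.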